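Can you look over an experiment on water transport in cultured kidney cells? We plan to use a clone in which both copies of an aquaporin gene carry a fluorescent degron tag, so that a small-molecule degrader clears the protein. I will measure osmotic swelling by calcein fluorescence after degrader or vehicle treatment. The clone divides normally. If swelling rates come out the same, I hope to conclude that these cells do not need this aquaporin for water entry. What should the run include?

Include the untagged cells from which the clone was made. Vehicle and degrader wells share the tag and the clone's history, so any defect arising from those is invisible when you compare them. Normal division does not vouch for water transport.

This trap is known in a malaria parasite line with a regulated, tagged chimeric channel protein, where transport is low even before depletion. Your clone may be fine, but check it once before interpreting a null result.

Plate parent and clone at matched confluence, and give each vehicle or degrader. Apply the same osmotic step in at least three independent experiments. Calculate absolute water permeability, allowing for cell size, and compare both clone conditions with the parent first. If the degrader affects the parent, lower the dose or correct for it.

If the vehicle-treated clone matches the parent closely enough for your purpose, use it as the reference. If both conditions are equally low, try a second clone and blot with a native aquaporin antibody before assigning a cause. Report an impaired clone with no detectable further effect of degradation, and drop the claim that the aquaporin is unneeded.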